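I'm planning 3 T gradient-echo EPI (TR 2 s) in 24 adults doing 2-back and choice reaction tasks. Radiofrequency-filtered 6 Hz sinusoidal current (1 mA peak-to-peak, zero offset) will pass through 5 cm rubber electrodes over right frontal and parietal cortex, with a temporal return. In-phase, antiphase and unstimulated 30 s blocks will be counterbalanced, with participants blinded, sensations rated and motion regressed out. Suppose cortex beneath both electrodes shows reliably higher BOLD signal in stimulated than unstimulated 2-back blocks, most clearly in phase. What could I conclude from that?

A false result that survived blinding and motion regression could arise during image formation, because the current creates its own magnetic field. Radiofrequency filtering leaves this intact, and with exactly 12 cycles per TR, each slice could repeatedly sample the same phase. However, 0.5 mA peak produces roughly a few nanotesla in cortex, shifting the image by about a hundredth of a voxel or less. The resulting intensity changes should be small and vary in sign across slices, making a consistent increase under both electrodes in 24 people unlikely. Such an artefact would also appear equally during choice reaction blocks.

The phase comparison is less secure. With a shared return, in-phase currents add at the temple, whereas antiphase currents largely flow between the frontal and parietal electrodes. The conditions therefore differ in field distribution as well as timing, which could plausibly affect their ranking.

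Provided sensations were comparable, the likeliest reading is that stimulation really increases frontoparietal BOLD signal during the 2-back task, most clearly with the in-phase configuration. A stimulation-by-task interaction would support dependence on cognitive demand. Attributing the increase specifically to theta synchronisation would need further evidence, such as electrophysiology and a control frequency.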